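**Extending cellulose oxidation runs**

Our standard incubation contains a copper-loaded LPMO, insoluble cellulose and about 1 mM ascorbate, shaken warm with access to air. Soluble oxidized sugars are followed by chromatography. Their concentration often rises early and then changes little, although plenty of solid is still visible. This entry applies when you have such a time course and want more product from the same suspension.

Try fresh enzyme by itself before supplying more reductant. An LPMO can fail far below its melting temperature while usable ascorbate and cellulose remain, even after four aerated hours at 50–60 °C. Replacing enzyme and ascorbate together can then give less product, probably because surplus ascorbate generates peroxide that damages the new protein.

1. **Verify that production has ended.** Compare two samples, for example at two and four hours, because one reading cannot distinguish slow progress from none.
2. **Calculate product divided by starting ascorbate.** A cleavage uses roughly one ascorbate, so values near one indicate depletion. At 0.2–0.5, some may remain, although side reactions take a share.
3. **Account for product on the fibers.** Enzymes with a cellulose-binding module may release nearly all their products at 10 g/L cellulose. Others leave much more behind, so soluble measurements understate consumption.
4. **Make five equal, well-mixed portions.** Give them enzyme, ascorbate, enzyme with ascorbate, cellulose with ascorbate, or nothing. Use the original doses and copper-loaded enzyme. Separate additions reveal which ingredient is missing.
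5. **Incubate for about 20 hours, filter, and digest the filtrate with endoglucanase.** This reduces the mixture to oxidized dimers and trimers that are easy to quantify chromatographically.
6. **Correct for dilution and subtract the control.** Recovery with enzyme alone, and none in the portions given no enzyme, identifies inactivation.
7. **Feed enzyme alone if it works, unless including ascorbate does better.** Retest before each further round, since the reductant will eventually be spent.

This guidance rests on very few enzymes, all with binding modules, and the peroxide explanation is inferred. Smaller ascorbate doses and fresh cellulose with fresh enzyme are untested. Run the comparison again if you introduce free copper, another reductant, lignin-rich material or a peroxide feed.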